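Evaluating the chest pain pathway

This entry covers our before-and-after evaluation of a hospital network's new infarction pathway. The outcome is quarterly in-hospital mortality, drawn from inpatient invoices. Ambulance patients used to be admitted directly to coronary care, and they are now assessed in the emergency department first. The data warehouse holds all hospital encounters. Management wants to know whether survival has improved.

Admission now happens later in the patient's journey. Someone dying in the first hour once generated an inpatient invoice but may now generate an outpatient one, so mortality can fall without anyone being saved.

1. Confirm how early deaths were billed in each period, and chart the day-zero share of deaths. A drop at the changeover suggests lost records.
2. For every quarter, count emergency deaths without admission with infarction listed first. Add them to both inpatient deaths and inpatient cases, because they are missing from both. Leave out emergency patients sent home, whose infarction was probably ruled out, and those transferred onward.
3. Separately, recalculate inpatient mortality without any stays that begin and end on one date, whatever their outcome, in both periods. This provides a cross-check, although it also hides any real first-day benefit.
4. Standardize by age and sex and hold transfer rules constant, so the versions are comparable. Report them beside the uncorrected trend.
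5. Investigate disagreement between the corrections before crediting the pathway. Their support comes from international comparison, and their performance over a service change is uncertain.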